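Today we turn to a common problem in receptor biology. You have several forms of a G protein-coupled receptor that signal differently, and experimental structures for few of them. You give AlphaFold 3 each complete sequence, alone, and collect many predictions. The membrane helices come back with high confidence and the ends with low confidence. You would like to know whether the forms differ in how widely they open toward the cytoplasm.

The customary move is to hide the uncertain residues and measure the confident ones, but that assumes the two were predicted independently. They were built together. Given an empty effector cavity, the program may fill it with the receptor's own floppy C-terminus and arrange the helices around it. You supplied no partner, yet you may be measuring a receptor shaped by one.

So remember to cut the sequence before you predict. First look at where the tails went, since we have no dependable figure for how often they insert. Next, end every form just beyond helix 8 and generate about a hundred fresh models apiece. Make sure that helix survives and that shifting the boundary slightly changes little.

Now measure two distances across the cytoplasmic face and two across the ligand pocket, and plot each pair beside known active and inactive structures. If the opening leaves with the tail, suspect the tail. If it stays, consider N-terminal docking or training bias. Only then compare your forms, remembering that model counts are not equilibrium populations.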